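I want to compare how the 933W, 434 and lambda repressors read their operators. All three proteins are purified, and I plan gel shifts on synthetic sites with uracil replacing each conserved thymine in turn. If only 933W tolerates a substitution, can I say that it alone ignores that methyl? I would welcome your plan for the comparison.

That claim could invent a difference between your repressors. At one position, 933W tolerates uracil although its footprint changes drastically, and it prefers methylcytosine to cytosine there about fivefold or more. Whether your other two behave similarly needs checking.

At every uracil-tolerant position, measure Kd for C:G and 5-methyl-C:G in parallel. A clear preference for the methylated site supports recognition. You can also look for altered complexes by footprinting the thymine, uracil and methylcytosine duplexes with DNase I, free and bound. Build your three-way comparison on both affinity pairs.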